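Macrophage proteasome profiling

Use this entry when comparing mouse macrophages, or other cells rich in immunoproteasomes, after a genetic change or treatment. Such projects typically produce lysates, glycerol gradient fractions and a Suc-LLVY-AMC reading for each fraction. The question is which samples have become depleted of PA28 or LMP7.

1. Plan PA28 and LMP7 blots for every sample, because activity alone can miss both losses. Removing PA28α/β may barely affect the peak. Removing LMP7 reportedly lowers, maintains or raises cleavage, for reasons still unclear.

2. Begin with wild-type and both knockout controls, since results vary elsewhere and ours may differ. Derive thresholds from their separation and replicate spread.

3. Freeze-thaw cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol to preserve complexes.

4. Resolve the particles by spinning equal protein on 20–40% glycerol gradients containing ATP and magnesium (280,000 g, 20 hours).

5. Assay fractions with about 100 μM substrate (30 minutes, 37°C). To compare samples, divide summed peak activity, usually near 31–33% glycerol, by the control's.

6. Call depletion from the LMP7 and PA28β lysate bands, which report abundance directly. PA28β can miss docking failure or isolated PA28α loss.

7. Follow up hits with core α-subunit blots and native gels for α4, Rpt6 and PA28β, because a clearly reduced peak alongside low PA28 suggests another defect.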